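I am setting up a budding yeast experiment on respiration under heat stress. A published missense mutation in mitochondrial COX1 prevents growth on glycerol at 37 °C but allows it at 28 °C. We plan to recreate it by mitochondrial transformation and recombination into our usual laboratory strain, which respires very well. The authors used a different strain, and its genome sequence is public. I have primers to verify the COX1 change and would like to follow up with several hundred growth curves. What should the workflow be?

Decide whose mtDNA will carry the mutation before you transform anything. The published defect belongs to a whole mitochondrial genome and may require a second variant that does nothing alone. In flies, CoI T300I is lethal in the heat with CoIII leucine 109, yet essentially harmless with the common proline. Good respiration and a correct COX1 read would both miss such a difference.

1. Sequence all mitochondrial coding regions in your own culture and any other candidates. Compare them with the original mutant or its parent, including genes other than COX1.
2. Use the authors' parental mtDNA if you can get it. Otherwise take the closest match carrying any variant known to be required. Make no growth prediction until you have checked this match.
3. Introduce the mutation into that genome. To use your usual nuclear background, transfer the mitochondria by cytoduction into a derivative lacking mtDNA. Yeast inherit mtDNA from both parents, so ordinary mating could reshuffle the variants.
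4. Subclone, and confirm the mutation, the matching variants and homoplasmy. Put the unmutated donor mtDNA into the same nuclear background as your control.
5. Spot both strains on glycerol at 28 °C and 37 °C before scheduling the growth curves.
6. If a mutant grows in the heat, check its mitochondrial background first. Keep a mismatched line for comparison and rebuild from the matching donor.
7. If rescue follows the mtDNA, map it using recombinants between the two mitochondrial genomes. Among those retaining the mutation, find the segment shared by rescued clones and narrow it down. Exclude leftover wild-type COX1, then confirm the candidate by making the mutation in a background that naturally carries it.

The fly result establishes one interacting pair and does not show that your allele has a partner. Nuclear modifiers are also possible. Comparing your mutation in both mitochondrial genomes under one nuclear background will show whether the donor matters.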